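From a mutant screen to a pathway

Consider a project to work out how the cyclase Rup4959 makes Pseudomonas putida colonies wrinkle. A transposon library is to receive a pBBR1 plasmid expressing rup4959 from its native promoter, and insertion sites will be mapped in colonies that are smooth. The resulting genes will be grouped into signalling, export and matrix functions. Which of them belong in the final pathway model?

A hit in this screen arises whenever an antibiotic-resistant colony fails to wrinkle. The insertion may be responsible, but so may another chromosomal change or a disabled plasmid copy of rup4959. Mapping returns an insertion site in every case, so an unverified list can put irrelevant genes into the model.

Introduce the plasmid by triparental mating, using a mobilizable vector and counterselection against E. coli. According to existing reports, some of these constructs are found rearranged after electroporation into P. putida, whereas smooth mutants obtained by mating carry them intact. What the rearrangements do to colony shape remains an open question.

Then validate each hit. Check its plasmid, preferably by sequencing, because a digest may miss a single disabling codon. Grow the mutant without selection for the plasmid, screen for loss of that resistance, and confirm curing by extraction. Conjugate fresh plasmid in and score no fewer than 50 streaks on selective LB after 48 hours at 30°C. Most mutants repeat their phenotype, although a few divide into two types.

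Complement those that stay smooth with intact plasmid. Leave doubtful or failed rescues unassigned, and build the pathway from the rescued genes.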